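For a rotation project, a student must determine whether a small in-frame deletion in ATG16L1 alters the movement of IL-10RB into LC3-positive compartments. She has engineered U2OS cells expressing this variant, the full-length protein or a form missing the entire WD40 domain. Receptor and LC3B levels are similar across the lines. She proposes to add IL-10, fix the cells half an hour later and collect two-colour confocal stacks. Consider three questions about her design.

**1. What is she likely to see, and what should she change?**

All three lines will probably sit near background, since short-lived contacts rarely appear in fixed cells. She should first apply bafilomycin A1, trying 75–100 nM for one to two hours in complete medium. The drug stays through any cold surface labelling and 30 minutes of warm IL-10 at about 50 ng/ml. LC3 staining follows fixation in 100% methanol (−20°C, five minutes).

**2. Won't a V-ATPase inhibitor erase a WD40-dependent signal?**

It would for LC3-associated phagocytosis, but a domain requirement does not predict drug sensitivity. IL-10RB overlap rises and its WD40 dependence emerges, probably because turnover slows.

**3. How should she judge the variant?**

She should count total receptor vesicles per cell, report that number, and calculate the fraction bearing LC3. Drug-only cells and a displaced channel provide background checks. Her score is (variant − WD40 deletion)/(full-length − WD40 deletion), which is meaningful only when the controls differ. Because supporting evidence is limited, she must find the shortest adequate exposure on those controls herself.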